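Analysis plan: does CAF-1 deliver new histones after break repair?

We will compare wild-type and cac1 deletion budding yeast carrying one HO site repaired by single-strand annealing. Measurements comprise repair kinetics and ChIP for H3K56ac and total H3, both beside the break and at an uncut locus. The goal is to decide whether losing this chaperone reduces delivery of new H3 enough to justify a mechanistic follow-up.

The genotype comparison will use cultures held in 25 mM nicotinamide from before reassembly, alongside untreated partners. Otherwise both strains could look flat, because sirtuins appear to erase deposited H3K56ac rapidly despite checkpoint activation.

For each locus, we will express (H3K56ac IP/input)/(H3 IP/input) relative to its precut value. Sampling will tightly bracket each culture's own repair, since even the protected signal is transient.

This behavior is established only narrowly, so we will interpret the mutant only after confirming a local rise in treated wild type. Total H3 recovery will measure assembly.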